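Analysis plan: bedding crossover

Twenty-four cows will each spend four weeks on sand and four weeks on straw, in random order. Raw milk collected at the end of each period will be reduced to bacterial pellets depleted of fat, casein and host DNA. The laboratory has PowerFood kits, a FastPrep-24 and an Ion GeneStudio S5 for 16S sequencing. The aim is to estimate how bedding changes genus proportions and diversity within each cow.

All pellets will be digested enzymatically before beating. Mechanical lysis alone, even when intense, tends to lower Staphylococcus and Streptococcus shares and Shannon diversity while leaving amplicon yield intact. Pairing within cows will not reliably cancel this, because the distortion depends on each sample's composition.

Pellets will receive 450 µL Solution MBL, 100 U mutanolysin and lysozyme at 25 µg/mL final concentration, our fixed interpretation of an ambiguous published dose. After 30 minutes at 37 °C, they will receive 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, with both incubations shaken at 350 rpm. Lysates will be held at 70 °C for 10 minutes, beaten in PowerBead tubes and column-purified. DNA will be eluted in 35 µL PCR-grade water by standing for one minute at room temperature and spinning for one minute at 13,000 × g.

Beating intensity will be fixed in advance using an intact-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium. Identically digested aliquots will undergo either 10 seconds at 4 m/s or six 30-second runs at 6.5 m/s, with one minute on ice midway. Because greater force does not guarantee accuracy, the smaller departure from known composition will determine the choice. First-stage PCR will use the lowest cycle number that reliably amplifies the lowest-count samples.

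Support for digestion is limited and inconsistent across laboratories, so the analyst must verify it on replicate portions of one milk processed with and without enzymes. The criteria will be genus proportions, generalized UniFrac distances and effective Shannon diversity, calculated as exp(−Σ p ln p), with p denoting each taxon's share. A lysis step may be removed only if all differences lie within replicate variation. Matching yields will not count as equivalence.

Bedding effects will then be estimated within cows, adjusting for period, with every sample extracted by the same final procedure.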